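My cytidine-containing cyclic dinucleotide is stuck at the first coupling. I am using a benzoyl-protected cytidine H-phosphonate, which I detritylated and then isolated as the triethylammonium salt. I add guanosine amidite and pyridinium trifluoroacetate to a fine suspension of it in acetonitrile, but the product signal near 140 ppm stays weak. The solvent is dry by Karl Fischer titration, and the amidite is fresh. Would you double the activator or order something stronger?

Triethylammonium H-phosphonates can be barely soluble in acetonitrile, so a weak product signal may reflect undissolved material that neither change would rescue. Repeat the acid step, if your protecting groups allow. Stir the salt in dichloromethane (12 mL/mmol) with an equal volume of 6% dichloroacetic acid in dichloromethane and 10 equivalents of water for 10 minutes. Follow with 18 equivalents of pyridine, concentrate, and dry down from anhydrous acetonitrile three times. Couple the crude residue without activator. Experience across substrates is limited, so first confirm that it now dissolves in acetonitrile.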